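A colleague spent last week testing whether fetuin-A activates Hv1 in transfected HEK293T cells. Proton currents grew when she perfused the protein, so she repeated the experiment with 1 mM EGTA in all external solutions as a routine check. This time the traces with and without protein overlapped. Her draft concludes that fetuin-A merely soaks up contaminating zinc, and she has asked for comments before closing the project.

The conclusion does not follow, because EGTA is not a neutral control. By itself it moves Hv1 activation around 40 mV negative in these cells, and even albumin then has no further effect. A direct activator could therefore give exactly these traces. She should return to chelator-free bath and compare wild type with H140A, which binds zinc weakly. Similar responses would argue against zinc scavenging. She should then test S3–S4 loop mutants and measure association by FRET, including an unrelated protein of similar mass. Until then, both explanations remain open.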